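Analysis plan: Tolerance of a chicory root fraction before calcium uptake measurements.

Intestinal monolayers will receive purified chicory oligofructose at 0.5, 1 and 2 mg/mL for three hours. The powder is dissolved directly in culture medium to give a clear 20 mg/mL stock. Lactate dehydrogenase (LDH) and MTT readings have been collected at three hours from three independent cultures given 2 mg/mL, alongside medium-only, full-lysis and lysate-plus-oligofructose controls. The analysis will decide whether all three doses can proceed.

Rationale: Tolerance will be judged from the highest dose. That inference can fail for ethanolic extracts diluted into aqueous medium, where harmful hydrophobic constituents may precipitate at high doses while injuring cells at lower ones. This material is a purified carbohydrate that dissolves in the medium itself at ten times the highest working dose. Exposure will therefore follow the amount added, and neither an extended dilution series nor a centrifugation check is needed.

Steps:

1. We will confirm that full-lysis wells read well above medium-only wells and lie within the assay's linear range. A culture with failed controls will be repeated.
2. We will compare lysate readings with and without oligofructose. Agreement within ordinary replicate variation will show that the material does not suppress the assay.
3. We will average replicate wells within each culture and calculate percentage release as 100 × (treated − vehicle) / (lysis − vehicle). Cells given medium alone serve as the vehicle control.
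4. We will report each culture's value and the mean. The top dose will pass if release stays at or below the conventional 10% limit in every culture.
5. We will express MTT reduction as a percentage of the vehicle value. A clear fall will be investigated, and a high value will not excuse excess leakage.
6. If 2 mg/mL passes, we will accept 0.5 and 1 mg/mL without separate preliminary tests. If it fails, we will test those doses and apply the same limit.
7. During the calcium experiment, we will sample medium for LDH as routine quality control, because leaky membranes distort uptake.

Reporting: The report will state that tolerance was measured at 2 mg/mL and inferred for the lower doses. The conclusion will cover this preparation, these cells and three hours of contact. A longer incubation will require its own measurement.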